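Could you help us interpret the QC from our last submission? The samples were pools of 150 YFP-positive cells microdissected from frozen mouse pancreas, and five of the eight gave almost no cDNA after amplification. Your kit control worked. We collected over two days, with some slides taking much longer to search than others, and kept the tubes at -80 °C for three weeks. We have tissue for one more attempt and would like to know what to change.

My best bet is RNA degradation during the longer searches. Pancreas is extremely rich in RNases, which become active whenever a section thaws or takes up moisture. The working kit control makes a reagent fault unlikely, but does not test your collection. Three weeks at -80 °C is normally fine, particularly in lysis buffer.

First, match all eight samples to their search time and collection day. Failures among the slow slides would support degradation, while failures confined to one day suggest humidity, wet ethanol or handling. If there is no pattern, suspect that the pieces missed the cap or never reached the buffer. The traces may help too, since short cDNA in the three successes suggests degradation, whereas full-length cDNA favours sample loss in the others.

Next time, keep slides on dry ice and process one at a time. Fix briefly in cold ethanol, avoid aqueous steps, finish in fresh anhydrous ethanol and dry fully, checking on a spare section that the YFP remains visible. Limit each slide to about 15 to 20 minutes, using an adjacent section to map the positive regions beforehand. If you cannot find 150 cells in that time, pool lysates from several slides.

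Inspect each cap for pieces, lyse immediately, spin down and freeze on dry ice. For pancreas, I would use a guanidine buffer followed by a low-input cleanup, since it inactivates RNases much better than the mild buffers used for direct amplification.

Before committing the remaining tissue, scrape one section immediately after dehydration and another after your longest planned search, and compare their RNA. Also take 150 unlabelled cells through the whole workflow. If only the delayed section is poor, shorter sessions should solve it. If both are poor, with RIN below about 6, the block or preparation is the problem, and a random-primed kit for degraded RNA is a safer choice than oligo-dT amplification. Use the same method for every sample you compare.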